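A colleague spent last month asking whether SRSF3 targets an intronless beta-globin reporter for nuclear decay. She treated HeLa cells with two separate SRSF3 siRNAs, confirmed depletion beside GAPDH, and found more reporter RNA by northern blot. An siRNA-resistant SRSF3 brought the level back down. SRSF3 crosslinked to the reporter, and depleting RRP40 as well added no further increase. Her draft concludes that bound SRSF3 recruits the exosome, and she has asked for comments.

The draft risks crediting direct recruitment with an effect that comes partly, or even wholly, from missing decay machinery. HeLa cells depleted of SRSF3 also lose RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. Loss of MTR4 alone can raise an intronless reporter about as much as loss of SRSF3.

Her controls do not separate these explanations. The second siRNA and the rescue address off-target effects, but NEXT loss follows from depleting the intended target. Crosslinking shows only binding, and both explanations predict a nonadditive double knockdown.

The first step below matters most.

1. Blot every sample for SRSF3, RBM7, ZCCHC8, MTR4, RRP40 and GAPDH. Keep this panel for any NEXT knockdowns, since removing MTR4 lowers the other two subunits, and removing those lowers SRSF3.
2. Load serial dilutions of control lysate, so that a weak antibody cannot make a partial loss look total.
3. Check mRNA abundance and splicing for any subunit that drops. Normal mRNA does not guarantee normal protein.
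4. Run both siRNAs beside SRSF1 and SRSF7 knockdowns, which should spare NEXT.
5. Measure a promoter upstream transcript and the reporter in nuclear RNA, with RRP40 knockdown as the positive control. A rise in both suggests broadly impaired decay.
6. Restore the lost subunits and repeat the blot. MTR4 alone should not be expected to bring back the other two, so a failed MTR4 rescue excludes only MTR4 loss as the sole cause.
7. Mutate the reporter's SRSF3 sites and follow decay in undepleted cells, sampling both compartments because export may change.

The size and mechanism of NEXT loss are unsettled, so her own blots must guide her. For now, the draft should read: "SRSF3 promotes reporter turnover, whether by recruiting the exosome, by maintaining NEXT levels, or both."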